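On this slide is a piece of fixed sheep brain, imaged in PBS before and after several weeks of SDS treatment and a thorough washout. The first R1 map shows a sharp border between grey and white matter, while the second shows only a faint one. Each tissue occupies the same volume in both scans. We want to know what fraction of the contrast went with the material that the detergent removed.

Maps like these arise because water relaxes faster among concentrated lipids and proteins. Contrast can fade when that material is extracted, or when swelling dilutes it. Hydrogel-cleared blocks can triple in volume, which is why we would shrink those in 47.5% thiodiethanol and rescan before interpreting them.

Here, however, both volumes are unchanged, so there is no swelling to undo. Take C as white minus grey R1, and calculate 1 − C(after)/C(before) directly from the PBS maps. That gives the share lost with extraction, including anything removed along with the lipid.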